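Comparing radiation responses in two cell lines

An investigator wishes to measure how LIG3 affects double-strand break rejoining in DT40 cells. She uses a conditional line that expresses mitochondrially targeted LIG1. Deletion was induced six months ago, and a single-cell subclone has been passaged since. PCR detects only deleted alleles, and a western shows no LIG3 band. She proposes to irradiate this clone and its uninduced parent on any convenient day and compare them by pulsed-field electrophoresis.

A western blot measures antibody binding, which need not track enzyme function. The distinction matters in the first days after LIG3 deletion, when extracts can lose ligation activity by days 2 to 3 while the band persists, and unrescued cells begin dying around day 4. Such experiments are timed by plasmid joining in whole-cell extracts, which mainly reports LIG3. Findings vary among laboratories, so anyone using freshly induced cells should compare activity and blots for themselves.

This clone, however, lost the gene six months ago. Growth has long since diluted away the original protein, and mitochondrial LIG1 keeps the cells alive. There is no window to find. Genotyping and blotting are adequate, and the experiment can proceed as proposed.

1. Grow the clone and its parent to similar densities in logarithmic phase. Confirm good viability and the genotype of the working stocks.
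2. Chill equal numbers of cells and irradiate them on ice. Retain unirradiated samples, and prepare a dose series without recovery for calibration.
3. Collect a sample immediately. Return the remaining cells to warm medium and sample at intervals over several hours.
4. Embed the cells in agarose, lyse them, and separate the DNA by pulsed-field electrophoresis.
5. Divide the signal released into each lane by the combined signal in the lane and well. Subtract the unirradiated background and convert to equivalent dose with the calibration curve.
6. Plot remaining damage against recovery time, and repeat with independent cultures and preferably a second clone.

Similar curves would not suggest a failed knockout. LIG4 repairs most double-strand breaks in these cells, and LIG1 can support alternative end joining. To examine the alternative pathway specifically, repeat the comparison with canonical end joining disabled in both lines.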